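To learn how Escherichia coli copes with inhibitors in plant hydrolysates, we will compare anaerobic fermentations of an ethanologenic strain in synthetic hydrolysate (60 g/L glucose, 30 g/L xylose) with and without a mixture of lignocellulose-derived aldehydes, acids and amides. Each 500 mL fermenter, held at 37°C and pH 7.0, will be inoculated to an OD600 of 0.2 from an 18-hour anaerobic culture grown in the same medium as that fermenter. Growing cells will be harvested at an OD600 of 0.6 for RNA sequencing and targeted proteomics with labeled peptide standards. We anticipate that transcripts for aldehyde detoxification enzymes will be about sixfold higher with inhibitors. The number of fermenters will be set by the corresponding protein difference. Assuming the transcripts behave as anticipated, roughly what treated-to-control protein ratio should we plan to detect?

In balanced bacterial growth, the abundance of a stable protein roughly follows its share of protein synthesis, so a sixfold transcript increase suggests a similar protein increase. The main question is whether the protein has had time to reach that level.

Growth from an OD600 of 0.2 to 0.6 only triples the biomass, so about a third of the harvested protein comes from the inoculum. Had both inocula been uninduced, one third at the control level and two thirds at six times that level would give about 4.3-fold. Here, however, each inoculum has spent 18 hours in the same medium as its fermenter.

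What needs establishing is how much enzyme each culture holds at the end of that time. The sixfold expectation describes growing cells, and an 18-hour culture has probably stopped growing. The denominator is especially exposed, because a control that makes little new enzyme is easily dominated by what it brings along. Its new growth contributes two thirds of a baseline unit, so any inoculum above twice baseline supplies most of its enzyme at harvest. Accurate peptide standards cannot distinguish those old molecules from new ones.

No argument from the protocol reveals how rich that inoculum is. Only experiment supplies the observation that untreated cells can switch on aldehyde detoxification strongly in stationary phase, apparently in response to their own acetaldehyde. Soon after transfer, their transcripts can be low while their enzyme levels are about as high as in treated cells. The link to carryover is circumstantial, and the affected enzymes may vary with conditions.

The planning ratio should therefore be as low as about one, and a fermenter count based on fourfold or sixfold is unjustified. The count should wait for one pilot pair, assayed at inoculation and at an OD600 of 0.6. Control enzyme that starts high and falls with growth would reveal the masking and show that the inoculum needs more dilution.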